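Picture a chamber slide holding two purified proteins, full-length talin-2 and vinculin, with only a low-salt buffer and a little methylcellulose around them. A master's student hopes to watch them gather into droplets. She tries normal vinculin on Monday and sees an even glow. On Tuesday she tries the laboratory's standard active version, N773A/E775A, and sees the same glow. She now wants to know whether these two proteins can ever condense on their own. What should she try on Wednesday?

Think of vinculin as a door with two latches, each fastening head to tail. Tuesday's mutant undid one latch. Talin is shut too, and with no activator present, vinculin needs both undone to draw it into a network. So she should keep N773A/E775A and add three tail changes, K944Q, R945Q and K1061Q, in the full-length protein. Could she just use the talin-binding domain? No, that gives no droplets, probably because it cannot join talin dimers together. Remember that this rule comes from crowded, low-salt mixtures, and cells may behave differently.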